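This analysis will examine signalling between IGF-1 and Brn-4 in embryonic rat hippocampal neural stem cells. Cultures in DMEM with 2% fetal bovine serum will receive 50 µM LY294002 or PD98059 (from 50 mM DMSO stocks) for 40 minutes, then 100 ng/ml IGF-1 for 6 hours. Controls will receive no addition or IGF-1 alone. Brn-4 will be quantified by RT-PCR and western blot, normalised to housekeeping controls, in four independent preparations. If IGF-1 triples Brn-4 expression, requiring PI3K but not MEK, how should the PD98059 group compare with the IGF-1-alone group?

The PD98059 group should look like the IGF-1-alone group, with Brn-4 mRNA and protein at about three times the untreated level. If MEK is not required, blocking it leaves the PI3K route to Brn-4 intact. The LY294002 group, in contrast, should fall towards baseline.

The inhibitor groups receive DMSO that the controls lack, so we considered whether the solvent could mimic inhibition. Diluting 50 mM stocks to 50 µM gives 0.1% DMSO, which is unlikely to shift a threefold response appreciably in under seven hours. Both inhibitor groups also receive the same amount. Full induction with PD98059 would therefore show that the response survives the solvent, and DMSO could not explain its loss with LY294002.

We will calculate normalised fold changes within each of the four preparations and compare groups on a log scale, treating preparation as a block. A PD98059 to IGF-1-alone ratio near one, with a reasonably narrow confidence interval, together with clear suppression by LY294002, will be read as induction that requires PI3K but not MEK.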